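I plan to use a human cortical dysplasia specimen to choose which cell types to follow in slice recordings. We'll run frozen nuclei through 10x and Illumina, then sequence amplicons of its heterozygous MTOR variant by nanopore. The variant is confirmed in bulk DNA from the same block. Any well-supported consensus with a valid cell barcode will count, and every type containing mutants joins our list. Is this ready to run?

Most people would worry that a mosaic lesion might be missed in sampling, but your DNA comes from the very block you'll use.

My concern is that thousands of observations each get a chance to add something to your list. When most are truly negative, even infrequent mistakes can rival the real positives. Hybrid yeast genomes show this: scan enough markers and some short stretches falsely seem to have lost one parent's version, probably through genotyping errors.

Your negatives are non-carrier nuclei. PCR chimeras and errors in barcodes or molecular identifiers (UMIs) may lend them mutant molecules. That explanation is untested, but barcode matching can overcall severalfold despite consensus calling, and you could spend months recording from the wrong cells.

Add one analysis first. List the barcode and UMI pairs assigned to MTOR in the Illumina data, and genotype again using only long reads that match. Compare both sets with bulk DNA, expecting a mutant fraction of roughly one to two times the allele fraction. Choose your cell types from the strict calls, keeping the permissive ones solely for expression comparisons within those types. Whether microglia carry these variants is disputed, so if any pass the strict filter, test DNA, ideally in single nuclei, before striking them off.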